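Why can harsher conditions give less of the right product?

When a protein's cysteine is tied up in a disulfide, it cannot accept maleimide dye. Adding excess dye and waiting overnight does produce fluorescent protein, but the dye sits on amines, and the intended probe has not been made.

Small ketones normally survive ionisation in a mass spectrometer's discharge source. Dry the gas thoroughly and their intact ions nearly vanish, probably because protonation then releases enough energy to break them. Both procedures have a second reaction available, which some conditions favour.

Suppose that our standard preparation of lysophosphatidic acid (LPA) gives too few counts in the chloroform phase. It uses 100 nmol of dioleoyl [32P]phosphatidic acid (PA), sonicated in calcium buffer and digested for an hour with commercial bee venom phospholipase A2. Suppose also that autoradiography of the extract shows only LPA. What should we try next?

The product sits in an active mixture, so a shortfall may mean too much reaction. Extra enzyme could then backfire as extra dye does, with LPA, like the ketones, losing a piece. Blaming extraction alone would leave that loss undiscovered.

Bee venom preparations can dephosphorylate LPA, probably through a phosphatase impurity. The resulting monoolein is unlabelled, so a solitary spot guarantees neither quantitative conversion nor just LPA and fatty acid.

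1. Run a time course with a no-enzyme control, counting the input and both phases.
2. Re-extract the aqueous phase with butanol to separate stranded LPA from phosphate.
3. Subtract control phosphate counts from digest phosphate counts, and divide by input to obtain the fraction dephosphorylated.
4. Seek monoolein on a primuline-stained neutral-lipid plate.
5. If it accumulates, reduce the time or enzyme, or try a purer preparation.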